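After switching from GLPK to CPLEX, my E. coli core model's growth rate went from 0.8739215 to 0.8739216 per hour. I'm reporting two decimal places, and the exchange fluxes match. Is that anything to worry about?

No, that's nothing to worry about. A difference of 0.0000001 per hour is consistent with ordinary rounding and solver tolerances, which are typically around 1e-6 to 1e-7. Both results match the standard value for the core model growing aerobically on glucose at 10 mmol per gram dry weight per hour.

Report 0.87 per hour, note the solver and version in your methods, and carry on with CPLEX.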